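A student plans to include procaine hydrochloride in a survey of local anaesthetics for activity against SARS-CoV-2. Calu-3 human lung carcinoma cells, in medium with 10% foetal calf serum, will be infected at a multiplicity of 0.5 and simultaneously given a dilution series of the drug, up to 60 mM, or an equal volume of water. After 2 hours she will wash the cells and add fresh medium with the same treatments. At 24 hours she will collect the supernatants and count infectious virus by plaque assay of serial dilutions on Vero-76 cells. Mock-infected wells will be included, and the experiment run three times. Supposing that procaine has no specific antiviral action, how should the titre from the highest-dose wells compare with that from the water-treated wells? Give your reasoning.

Virus yield depends on healthy host cells, so the first question is whether Calu-3 cells can tolerate the top dose. Procaine hydrochloride at 60 mM is about 16 g/L, and it is present for the full 24 hours. It adds roughly 120 mOsm/L to a medium of about 300. As a membrane-permeant weak base, procaine also accumulates in acidic compartments, and at these concentrations it disturbs membranes and mitochondria. Serum is unlikely to bind or hydrolyse enough to protect the cells, so severe injury or death is expected.

Such cells will make little virus. Water controls only for the added volume, and the plaque assay cannot distinguish blocked replication from loss of the host. Mock-infected wells will help only if they receive the same drug series and are assayed for viability, allowing comparison of the toxic and inhibitory concentrations.

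The highest-dose titre should therefore be far below the water control, probably by orders of magnitude and possibly undetectable, through cytotoxicity alone.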